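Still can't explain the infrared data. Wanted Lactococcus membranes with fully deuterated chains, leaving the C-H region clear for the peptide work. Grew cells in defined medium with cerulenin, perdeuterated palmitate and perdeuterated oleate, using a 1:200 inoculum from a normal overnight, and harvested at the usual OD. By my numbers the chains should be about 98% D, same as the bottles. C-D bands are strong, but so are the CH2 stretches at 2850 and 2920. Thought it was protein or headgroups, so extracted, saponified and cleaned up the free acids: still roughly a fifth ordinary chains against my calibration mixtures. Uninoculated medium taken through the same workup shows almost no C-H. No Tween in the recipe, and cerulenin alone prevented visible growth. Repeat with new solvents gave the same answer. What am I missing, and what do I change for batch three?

My best bet is that fatty acid synthesis is leaking past the cerulenin. Your 98% assumes an immediate, complete block, but replacement can take several passages longer than dilution predicts. Your no-growth control only shows that synthesis was too slow to support growth alone. Once fed, the cells could still make a fifth of their chains, especially as cerulenin decays in medium. The inoculum explains a few percent at most, and the blank and saponification rule out medium and headgroups.

Before batch three, run methyl esters of the leftover acids and both stocks by GC-MS. Abundant, fully ordinary palmitate and cis-vaccenate or lactobacillate would confirm new synthesis. Heavy chains with two extra light carbons would mean elongation. Cyclopropanation of heavy oleate adds just one light methylene, too little to explain this signal.

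Then try small cultures with fresh cerulenin at one, two and four times your present dose, with and without a second addition midway. Also try doubling both fatty acids, carried on fatty-acid-free BSA, in case they run out. Take the cleanest condition that still grows and passage it at 1:20, with fresh cerulenin, a cerulenin-only control and GC-MS each time. Bacillus subtilis can need five to eight passages to adapt and clear its native chains. Lactococcus may differ, so scale up once ordinary chains measure low enough for your peptide work. Harvest in mid-log phase, which also limits cyclopropanation, and check that batch too.

If ordinary chains plateau despite active inhibitor, you'll need a fatty acid auxotroph, or D2O medium with deuterated glucose and acetate so that new chains are heavy too. Meanwhile, you can subtract a matched peptide-free spectrum.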